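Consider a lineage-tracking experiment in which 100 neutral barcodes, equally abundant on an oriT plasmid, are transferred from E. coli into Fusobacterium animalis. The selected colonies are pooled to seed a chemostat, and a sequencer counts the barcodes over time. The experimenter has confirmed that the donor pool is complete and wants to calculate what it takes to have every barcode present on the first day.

Every barcode in the chemostat descends from a transfer event, so deeper sequencing cannot restore one that never crossed.

With R recipients and efficiency e, there are about N = eR events. Among k barcodes, each receives a Poisson number with mean N/k and is absent with probability exp(−N/k). The chance of any absence is at most about k × exp(−N/k). Setting this to 0.05 gives

R = k × ln(20k) / e.

For 100 barcodes, N is about 760. Untreated F. animalis has e of only 10^-8 to 10^-7, making R roughly 8 to 80 billion. Uneven pools and sibling colonies call for more.

The other adjustable term is e. Incubate the recipients in 12% (vol/vol) ethanol for 15 minutes, wash them, and then add donors. A gain of around fourfold would cut R to a quarter, provided the cells survive. Warming to 42°C, although useful in some bacteria, may leave e unchanged.

That gain is known for just one strain, so measure it in replicate against heated and untreated portions. With surviving fraction s and efficiency measured per survivor, N = esR, which is why total colonies must decide the choice.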